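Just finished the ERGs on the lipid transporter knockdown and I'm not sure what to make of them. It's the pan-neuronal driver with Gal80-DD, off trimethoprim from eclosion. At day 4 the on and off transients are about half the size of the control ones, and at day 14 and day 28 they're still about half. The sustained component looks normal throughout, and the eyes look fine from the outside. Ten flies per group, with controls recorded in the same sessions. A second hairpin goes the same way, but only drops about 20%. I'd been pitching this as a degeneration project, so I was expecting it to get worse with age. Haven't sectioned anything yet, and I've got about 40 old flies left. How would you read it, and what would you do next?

I'd read this as an early, stable defect in transmission from photoreceptors to the lamina, with no evidence of degeneration so far. My best bet is a developmental origin, especially if you reared at 25°C, where Gal80-DD can leave Gal4 partly active even on trimethoprim. Pupae also take in no drug while those synapses form. Alternatively, an adult requirement is fully exposed by day 4. The second hairpin is encouraging and may simply be weaker.

1. Use the old flies now. Fix about ten heads for retina and lamina sections and ten for synaptic and lipid droplet staining, and freeze the rest for qPCR, all with matched controls. Normal-looking eyes can hide degeneration.
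2. Record newly eclosed flies, plus day 4 flies kept on drug, and check a UAS reporter in pupae. A defect at eclosion means it began before withdrawal, even if the reporter looks off.
3. Test adult-onset knockdown by rearing on 1 mM trimethoprim at 18°C to reduce leak, then moving to plain food at 25°C at eclosion. Drivers vary, so check day 1 ERGs. If they're still abnormal, use Gal80ts, rearing at 18°C and shifting to 29°C a few days after eclosion. Loss of initially normal transients would support an adult role.
4. Compare knockdown by the two hairpins. If it doesn't track the ERG effect, use an RNAi-resistant rescue or a third hairpin to check for off-target effects.

I'd pitch it as synaptic function or development for now, and revive degeneration only if old sections show damage that young ones lack.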